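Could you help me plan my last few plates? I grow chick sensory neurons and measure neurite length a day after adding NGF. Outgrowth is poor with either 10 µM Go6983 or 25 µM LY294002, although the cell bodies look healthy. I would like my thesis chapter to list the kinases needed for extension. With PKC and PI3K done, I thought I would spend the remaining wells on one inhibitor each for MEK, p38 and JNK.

Spend those wells on a second, chemically unrelated inhibitor for each kinase you consider done. Go6983 and LY294002 are both reported to affect L-type calcium channels, which sensory neurons can express, so your two hits may have a single cause. Healthy cells, more replicates and reduced substrate phosphorylation cannot rule that out.

1. Compare LY294002 with wortmannin at no more than 1 µM, replenishing it and verifying that phospho-Akt stays low. Compare Go6983 with a PKC pseudosubstrate peptide, checking its activity and isoform coverage.
2. Give separate wells nifedipine and diltiazem to see whether channel blockade also shortens neurites.
3. Titrate everything with and without NGF. Be suspicious if stopping growth takes far more drug than inhibiting the kinase.
4. Apply PMA alone. This asks whether activating conventional and novel PKCs is enough, leaving necessity open.

List a kinase only if its independent inhibitors agree. Normal outgrowth despite verified inhibition points to an off-target. Before naming the channel instead, knock it down and check whether your original drugs lower calcium entry, because concentrated channel blockers also hit other proteins.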